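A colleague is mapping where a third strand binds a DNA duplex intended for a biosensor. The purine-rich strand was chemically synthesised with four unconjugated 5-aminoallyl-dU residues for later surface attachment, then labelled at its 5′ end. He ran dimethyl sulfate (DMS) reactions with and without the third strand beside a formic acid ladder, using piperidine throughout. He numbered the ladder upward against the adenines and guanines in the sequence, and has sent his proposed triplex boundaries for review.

Renumber the gel with the four aminoallyl-dU positions (X) included, reading the ladder as A+G+X and the DMS lanes as G+X. This residue can give a band in either chemistry, where thymine would leave a gap. Counting purines alone advances the assignment by one extra purine at every X band, so above all four the labels could sit four purines too far toward the 3′ end. An X band within the binding site could also suggest a break in protection.

Fix the register on an unmistakable cluster instead of the lowest visible band. Assign A where only the ladder is strong, and let the sequence decide between G and X elsewhere. Then redraw the boundaries from guanines alone, using 1 − (triplex intensity / duplex intensity) after background subtraction and normalisation to each lane's total.

Support for X cleavage comes from a single enzymatically prepared aptamer. A synthetic strand probably behaves alike, but he should confirm this by probing its thymine counterpart and looking for the loss of those bands. An empty piperidine-only lane would not settle the matter.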